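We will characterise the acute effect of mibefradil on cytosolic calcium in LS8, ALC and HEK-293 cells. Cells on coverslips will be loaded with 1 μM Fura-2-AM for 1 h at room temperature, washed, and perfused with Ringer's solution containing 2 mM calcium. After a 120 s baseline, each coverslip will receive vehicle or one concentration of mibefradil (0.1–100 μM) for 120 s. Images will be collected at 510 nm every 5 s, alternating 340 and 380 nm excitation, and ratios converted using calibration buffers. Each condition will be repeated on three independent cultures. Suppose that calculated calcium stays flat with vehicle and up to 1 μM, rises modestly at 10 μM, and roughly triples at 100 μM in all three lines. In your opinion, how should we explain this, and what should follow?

Let's put the amounts side by side. Resting cytosolic calcium is roughly 100 nM, so tripling means reaching about 300 nM. That is near Fura-2's dissociation constant of roughly 225 nM and far from saturation. The endoplasmic reticulum holds hundreds of micromolar and the bath holds 2 mM, so either could supply the rise, even with cytosolic buffering. Our 24 ratios during treatment are enough to follow it.

Could we be seeing the drug's own fluorescence? We have up to 100 μM in the bath against perhaps tens of micromolar dye in the cells, and a lipophilic amine will accumulate inside them. However, mimicking a tripling would require adding a sizeable fraction of the dye's signal at 340 nm. Mibefradil's benzimidazole and fluorophenyl groups absorb mainly below about 300 nm, so they should be barely excited and emit very little at 510 nm. Background subtraction removes any bath contribution as well. This explanation is unlikely, and our existing images can confirm that, since real calcium binding raises the 340 nm signal while lowering the 380 nm signal.

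Next we compare potencies. Mibefradil blocks T-type channels at roughly 0.1 to a few micromolar, where we see nothing, and blocking them should reduce calcium entry. HEK-293 cells also have little native T-type current. At 100 μM an amphiphile could damage membranes, but gross permeabilisation against a 20,000-fold gradient would drive the dye towards saturation and let it escape, which fits poorly with a mere tripling.

We should therefore read this as a real, concentration-dependent calcium rise from an action separate from T-type blockade, shared by all three lines. Release from internal stores, possibly with added influx, is the leading explanation. Next we should repeat in calcium-free Ringer's and after emptying stores with thapsigargin. If the response survives the first and disappears after the second, we test phospholipase C and IP3 receptor involvement, using washout to check recovery.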